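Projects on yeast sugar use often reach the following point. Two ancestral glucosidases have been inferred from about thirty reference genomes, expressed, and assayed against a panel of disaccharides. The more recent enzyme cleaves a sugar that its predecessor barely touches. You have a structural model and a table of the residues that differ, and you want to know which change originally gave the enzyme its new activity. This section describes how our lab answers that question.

Most people would swap each residue into the predecessor and credit whichever one confers the activity. That shows what a mutation can do, but the table is itself an estimate. When a few sampled yeasts have independently acquired the same useful residue, it can be wrongly assigned to their shared ancestor, and it will still perform well in the assay.

1. Search beyond the reference genomes. Take every usable homolog from draft assemblies and transcriptomes, including close outgroups. Spend most effort on the early-branching members of each descendant lineage, because they can reveal that a residue was initially absent.

2. Rebuild the tree, both ancestors and the table. Exhaustive testing of the old table cannot find a change that it omitted, and resampling ancestors from the old alignment preserves its blind spots.

3. Plot each candidate on the tree, read its posterior probabilities at the two nodes, and tally its gains. Suspect convergence when it occurs in separate nested clades whose earlier relatives lack it.

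4. Repeat the inference while adding sequences in batches, and watch for a stable placement. Sparse reconstructions can be right, and the evidence for misdating, drawn from one family, gives neither a failure rate nor a minimum sample.

5. Count the nucleotide changes each replacement needs. If there are two or three, look for lineages with intermediate residues. Treat the distance as grounds for caution rather than rejection.

6. Now make mutants in the rebuilt predecessor. To shorten a long table, prioritize residues within roughly 10 Å of the sugar that most descendants retain. Include combinations to detect interactions, and try the strongest candidate in another reconstruction.

7. Match the claim to the evidence. Recovering the same activity shift does not confirm the same mutational history. Name a likely cause when both branch assignment and effect hold. Before that, say that the change is sufficient in this background and that its date rests on current sampling.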